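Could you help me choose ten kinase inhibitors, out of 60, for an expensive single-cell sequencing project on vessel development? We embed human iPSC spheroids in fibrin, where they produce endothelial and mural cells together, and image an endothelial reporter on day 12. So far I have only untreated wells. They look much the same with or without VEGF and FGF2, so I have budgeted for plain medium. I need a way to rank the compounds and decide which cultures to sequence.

Build the shortlist from a screen run both with and without VEGF and FGF2. Your untreated wells conceal a difference: supplements encourage outward sprouting, whereas unsupplemented networks begin inside the spheroids, probably using factors the cells make. The final amount is similar, yet a compound can abolish vessels in one medium and spare them in the other. Plain medium alone could put your best candidate near the bottom.

1. Prepare Advanced DMEM/F12 with GlutaMAX, 60 µg/mL ascorbic acid and 5 µg/mL aprotinin, without serum.
2. Embed roughly 10–30 small spheroids per 25 µL gel. Give 6 µM CHIR99021 on days 0–2, then remove it so endothelium can differentiate.
3. From day 2 to day 12, use two media on each plate: basal, and basal with 50 ng/mL VEGF plus 20 ng/mL FGF2. Give each its own vehicle wells and refresh every three days.
4. Pilot this first, because the evidence comes from few compounds in one line and does not validate 96-well plates. Confirm that both media support networks and that supplements increase early sprouting. Continued CHIR99021 should inhibit in both. Expect 20 µM DAPT to leave rounded cells with supplements, but thin, short vessels of normal total area without them. If basal networks fail, use the lowest supplementation that supports them.
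5. Test all 60 inhibitors in both media, imaging around day 6 and on days 12–14.
6. Measure vessel area, branch count and mean length, and estimate diameter as area/(count × mean length). Score sheets, rounded cells and absent endothelium separately, since fluorescence does not guarantee vessels.
7. Compare each inhibitor with vehicle in the same medium, setting thresholds from that medium's control variability. Accept hits from either.
8. Repeat hits across independent differentiations and test the compound-by-medium interaction.

Rank each compound by its stronger confirmed effect. Sequence it in the medium where that effect appears, alongside matching vehicle, and include both media when you want to explain a difference between them.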